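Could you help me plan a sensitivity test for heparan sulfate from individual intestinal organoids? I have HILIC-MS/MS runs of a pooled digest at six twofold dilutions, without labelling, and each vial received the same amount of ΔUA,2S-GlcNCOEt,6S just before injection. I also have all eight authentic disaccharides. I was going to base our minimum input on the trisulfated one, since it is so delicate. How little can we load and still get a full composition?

Look at ΔUA,2S-GlcNAc,6S first. It is the analyte most like your internal standard, whose background can set its floor while the trisulfated species is still measurable. Allow for roughly ten times more material until you have checked, although support for that factor is limited and lots may differ.

Start with your existing runs. Plot this disaccharide's percentage against input. A share that climbs as you dilute points to background.

The decisive test is to inject several vials of internal standard without digest, after solvent and before anything concentrated. Examine all eight channels, then change the spike concentration and see whether any peak changes in proportion. If so, cut the spike as far as precision allows, equally in samples and calibrants.

Now calibrate with your authentic compounds, including several points from 0.025 to 0.25 pmol. Use summed fragment area over internal standard area as the response. Ten times its standard deviation in spiked blanks, divided by the slope, estimates each quantification limit. Confirm with replicates, then choose an input at which all eight clear their limits.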